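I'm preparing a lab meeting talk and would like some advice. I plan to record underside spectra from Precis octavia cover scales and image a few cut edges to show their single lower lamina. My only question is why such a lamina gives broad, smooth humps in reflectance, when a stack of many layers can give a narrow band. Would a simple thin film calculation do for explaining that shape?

Yes, it would. The model needs more scrutiny when it must supply exact wavelengths or thicknesses, since Precis underside spectra can sit roughly 60 nm redder than sections predict. That finding varies among labs, so such work calls for a local comparison of spectra and sections. You are explaining only the curve's shape, which the plain model captures. With just two reflecting surfaces so close together, interference changes gradually with wavelength and produces broad humps. Calculate reflectance for a film of index 1.56 in air, and present it unadjusted.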